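The Ai65F reporter mouse is meant to map gene expression, fluorescing only where the enzyme Flp removes a genetic stop signal. Yet vessels in its gut, bladder and trachea glow without Flp, for unknown reasons, and can be mistaken for sites of expression. Whenever "off" goes unmeasured, leftover activity can be credited to something else.

Consider this booking request.

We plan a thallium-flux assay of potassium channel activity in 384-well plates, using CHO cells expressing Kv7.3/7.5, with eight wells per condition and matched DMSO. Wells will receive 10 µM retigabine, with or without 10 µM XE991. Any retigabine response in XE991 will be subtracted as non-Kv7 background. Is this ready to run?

Your background wells, like the reporter without Flp, are presumed silent, so any real activity there will be misassigned. Subtracting it would understate retigabine's effect on Kv7 and suggest a second target.

Unlike the mouse's leak, this one has a known explanation. XE991 at 10 µM only partly blocks Kv7.5-containing channels, and retigabine can drive their current above baseline, although it hardly rescues Kv7.4. Reports are mixed, and flux assays may differ, so we recommend a pilot first. Voltage-clamp your line in vehicle, XE991 and both drugs, and add untransfected cells to the plate. If blocked wells respond to retigabine more than untransfected wells do, use the untransfected cells to define background.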